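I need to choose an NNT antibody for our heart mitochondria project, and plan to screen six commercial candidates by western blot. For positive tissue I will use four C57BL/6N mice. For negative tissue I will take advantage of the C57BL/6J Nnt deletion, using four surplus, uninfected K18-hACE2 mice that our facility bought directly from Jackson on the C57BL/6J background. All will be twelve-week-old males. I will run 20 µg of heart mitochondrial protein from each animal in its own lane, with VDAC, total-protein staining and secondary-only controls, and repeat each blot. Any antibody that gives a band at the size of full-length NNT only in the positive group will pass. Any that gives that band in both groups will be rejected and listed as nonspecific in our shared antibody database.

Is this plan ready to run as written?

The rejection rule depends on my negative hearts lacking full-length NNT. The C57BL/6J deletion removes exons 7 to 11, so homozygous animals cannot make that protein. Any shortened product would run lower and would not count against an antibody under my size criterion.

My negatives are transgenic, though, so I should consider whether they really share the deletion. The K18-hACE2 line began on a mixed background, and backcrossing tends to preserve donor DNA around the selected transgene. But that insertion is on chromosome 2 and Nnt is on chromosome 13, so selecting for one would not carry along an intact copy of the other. Neither would it select for the deletion, though. Do I actually know which allele these four mice carry? That depends on how thoroughly the line was backcrossed and which animals were used, and the background label tells me neither. Buying directly from Jackson excludes a local breeding error, but leaves the risk that an intact allele persisted in the stock.

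NNT is abundant in heart mitochondria, so even one copy should give a clear band. If these mice are carriers, a good antibody would detect real NNT in both groups, and I would list it as nonspecific for everyone else. Separate lanes would not help if all four shared the allele, and my loading controls, secondary controls and repeats would all look fine.

The plan therefore needs one step first. I will genotype each mouse with a PCR that distinguishes intact from deleted Nnt, and accept only deletion homozygotes as negatives, replacing any carriers with verified C57BL/6J males of the same age. Then I can run the screen.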